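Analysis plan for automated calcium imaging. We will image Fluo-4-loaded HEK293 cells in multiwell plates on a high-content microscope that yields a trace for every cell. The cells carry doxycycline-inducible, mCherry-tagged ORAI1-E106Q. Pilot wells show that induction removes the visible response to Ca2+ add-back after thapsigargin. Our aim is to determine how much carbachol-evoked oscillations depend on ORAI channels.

An influx too small to register in a cytosolic dye trace can apparently still refill stores enough to sustain spiking. Comparing only induced and uninduced wells could therefore understate ORAI dependence. Our primary comparison will be between induced cells and cells with zero entry, both recorded during agonist stimulation.

1. Every plate will contain uninduced wells, induced wells and zero-entry wells treated with 5 µM Gd3+. We will record for 15 minutes in phosphate-free HEPES saline with 2 mM Ca2+, titrating carbachol around 10 µM until most uninduced cells oscillate. Induced wells will be compared at similar mCherry intensity.

2. Additional induced wells will receive 5 µM Gd3+ or vehicle. If Gd3+ stops the remaining oscillations, we will conclude that residual entry probably supported them.

3. Recordings will end with thapsigargin, so that each cell's spiking can be related to its maximal entry.

4. Cells will be scored as oscillating if repeated spikes return to baseline, plateau if the signal holds at least 25% of the initial peak for five minutes, or nonresponding if there is at most one spike. We will report all three fractions per well and the frequency among oscillators. The oscillating fraction alone can mislead, because reduced entry can turn plateaus into oscillations.

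5. Conditions that run down will be repeated in 1 mM Gd3+, which blocks both entry and extrusion. Restored oscillations will indicate intact release and reuptake.

We will call the block complete only if induced cells run down like the zero-entry reference. Continued spiking alone will count as evidence of neither failed induction nor ORAI independence.

Residual influx with pore mutants has been inferred rather than measured, and the evidence comes from short Fura-2 recordings, so the Gd3+ wells will check that it applies on our instrument. Any other cell line will need its own calibration, since E106Q largely stops oscillations in HSG salivary cells.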